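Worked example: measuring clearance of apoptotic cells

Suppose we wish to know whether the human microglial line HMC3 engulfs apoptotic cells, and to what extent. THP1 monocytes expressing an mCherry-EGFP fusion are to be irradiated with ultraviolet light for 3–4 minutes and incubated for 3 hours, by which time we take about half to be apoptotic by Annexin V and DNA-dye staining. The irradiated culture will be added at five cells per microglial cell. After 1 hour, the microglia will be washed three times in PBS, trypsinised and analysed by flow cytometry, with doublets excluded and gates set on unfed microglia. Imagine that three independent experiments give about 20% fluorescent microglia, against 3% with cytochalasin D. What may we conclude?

First we ask whether the fluorescence represents engulfment. Cytochalasin D blocks actin-dependent uptake while largely sparing surface binding, so the 3% estimates adherent targets and other background. Subtracting it leaves about 17 percentage points.

Next, only half the targets scored as apoptotic, and the rest are also fluorescent. Could the microglia be eating those instead? To account for much of the signal, live cells would have to be engulfed nearly as readily as dying ones. Yet unopsonised live cells lack the exposed phosphatidylserine that prompts uptake and display inhibitory signals such as CD47, making them poor targets over a single hour. Each microglial cell is also offered about two or three apoptotic cells, and many of the Annexin-negative cells, having been irradiated too, are themselves on the way to apoptosis. Live-cell uptake should therefore contribute little.

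We may conclude that HMC3 cells engulf apoptotic THP1 material by an actin-dependent process, with about 17% of the microglia, or one in six, doing so within an hour at this target ratio.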